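Find no plastic in a leaf engineered to make the polymer PHB, and you may hastily blame the construct. But if you harvested at three to five days, when fluorescent reporters peak, you probably just came too soon. With a second infiltration and a harvest on day thirteen, working constructs give measurable polymer.

Or take a library of phages, each displaying a different protein, selected for sticking to sugar. Rare binders gain ground only gradually, perhaps because they attach weakly and reproduce slowly, so the standard few rounds turn up nothing. In the leaf and the library alike, convention calls time before the effect has arrived.

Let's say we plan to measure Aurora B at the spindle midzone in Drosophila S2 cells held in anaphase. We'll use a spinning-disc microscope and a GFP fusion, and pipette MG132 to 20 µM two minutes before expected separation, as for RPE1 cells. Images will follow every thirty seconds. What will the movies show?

Ask where those two minutes came from. They were measured in another system, and an inherited allowance makes any slower system look unable to respond. The developing proteasome block matches the polymer or the multiplying binders, while cyclin B destruction sets the finishing time. Our movies will show ordinary exits, and we might decide that fly cells resist the drug.

There's one difference, which is that the cell chooses when to finish. We can only move the start, and how far is something you have to know: roughly 30–60 minutes for S2 cells, probably reflecting slow uptake. So mark a large set of metaphases, add 20 µM straight away, and cycle through them every five minutes. Keep those that separate 30–60 minutes later, verifying this provisional window as you go. Then film them faster, and measure the midzone before the arrested spindles reorganise.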